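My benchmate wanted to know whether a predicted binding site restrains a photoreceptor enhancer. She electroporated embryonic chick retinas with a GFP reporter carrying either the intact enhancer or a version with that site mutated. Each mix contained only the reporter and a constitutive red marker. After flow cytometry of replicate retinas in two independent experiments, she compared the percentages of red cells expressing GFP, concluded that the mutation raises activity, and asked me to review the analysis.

Neither mix contains an effector, so the conditions differ only within the reporter itself. Had she blocked the factor with a dominant-negative repressor fusion, even unrelated enhancers might have risen a few fold, and her candidate would have needed to outpace an enhancer from another cell type. Here there is no fusion to produce that broad rise, and the intact enhancer is the right control. Her direct comparison stands. She should report the mutant-to-intact ratio with its confidence interval for each experiment, with no additional reference enhancer.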